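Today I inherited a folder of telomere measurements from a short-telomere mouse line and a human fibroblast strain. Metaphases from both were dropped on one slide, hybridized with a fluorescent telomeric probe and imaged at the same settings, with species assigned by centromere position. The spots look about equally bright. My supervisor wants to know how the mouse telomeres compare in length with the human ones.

A match between species would worry me on a HinfI blot, where mouse fragments include some 10 kb of subtelomere, far more than human ones do. There I'd extrapolate fragment size to zero signal and subtract that length. These data are spot intensities from a shared slide, however, and neighboring DNA without repeats adds no fluorescence. No such correction applies. I'll subtract image background, average the spots within each metaphase, and report the mouse-to-human ratio with its uncertainty. Similar brightness here means similar repeat length.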